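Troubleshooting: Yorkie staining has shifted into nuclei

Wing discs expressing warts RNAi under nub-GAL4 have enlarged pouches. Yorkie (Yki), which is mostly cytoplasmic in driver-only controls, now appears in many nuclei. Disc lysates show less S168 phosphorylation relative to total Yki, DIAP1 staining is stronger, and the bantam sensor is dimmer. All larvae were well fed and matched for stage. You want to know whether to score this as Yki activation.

Nuclear, weakly phosphorylated Yki is misleading when TOR has been inhibited, because it can accumulate in pouch nuclei while its enhancer binding and output decline. TOR hyperactivation compromises the other two readouts, lowering DIAP1 and bantam without detectable Yki inhibition. Those experiments call for transcriptional reporters and sometimes occupancy measurements.

Here the knockdown targets Warts, the Hippo pathway kinase that phosphorylates Yki at S168 and keeps it cytoplasmic. You have removed Yki's direct inhibitor, so the ordinary interpretation applies.

1. Image both genotypes with identical settings, avoiding saturation.
2. Subtract background and calculate the nuclear-to-cytoplasmic Yki ratio in each pouch.
3. Measure DIAP1 and sensor intensity in the same region, remembering that a dimmer sensor means more bantam activity.
4. Compare these values with controls across several larvae, and compare the ratio of phosphorylated to total Yki across independent lysates.

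If the differences hold, report increased Yki activity. The staining is behaving as expected, and no further assay is needed.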